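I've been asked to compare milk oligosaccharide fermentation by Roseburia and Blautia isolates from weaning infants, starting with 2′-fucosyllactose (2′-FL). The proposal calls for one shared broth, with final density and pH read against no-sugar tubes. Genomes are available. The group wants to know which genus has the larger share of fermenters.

A quick tally could present a response to one broth as a difference between genera. I know Clostridium perfringens makes little use of 2′-FL in Reinforced Clostridial Medium but consumes it in yeast-Casitone. I can't assume that carries over to my organisms, though it gives me good reason to test.

I'll choose two media that support these isolates and set up each with and without 1% 2′-FL, plus uninoculated tubes and a reference fermenter. At 48 h I'll spot supernatants on a thin-layer plate next to 2′-FL, fucose and lactose. To count an isolate, I want a fading substrate spot and more growth or acid than its control. Negatives count only if the reference used its sugar.

What about isolates that fail twice despite a GH95 fucosidase gene? I'll look up two things first, the signal peptide and a fucosyllactose transporter with its binding protein. An intact gene with either makes a third medium reasonable. With an internal enzyme and no importer, I'll accept the monoculture negative.

I'm ordering enough sugar for two media and comparing the genera within each.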